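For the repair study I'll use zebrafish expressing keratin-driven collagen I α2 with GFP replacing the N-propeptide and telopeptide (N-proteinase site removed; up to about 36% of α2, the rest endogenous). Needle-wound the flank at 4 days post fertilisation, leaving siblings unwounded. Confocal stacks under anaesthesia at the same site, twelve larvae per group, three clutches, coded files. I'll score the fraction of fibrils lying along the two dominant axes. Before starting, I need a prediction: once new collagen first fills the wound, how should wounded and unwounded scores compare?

Wounded larvae should score lower, because early repair collagen is laid down irregularly, whereas intact skin has an orthogonal lattice. Could the modified α2 chain distort this comparison? GFP and the missing N-terminal regions might affect fibril packing, but roughly two thirds or more of α2 is normal, and both groups carry the same construct. To erase the contrast, the tag would have to disrupt the intact lattice severely or align new fibrils, and neither is likely. The unwounded siblings will also show the lattice directly. The prediction holds: when collagen first fills the wound, a smaller fraction of fibrils will lie along the two dominant axes than in unwounded skin.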